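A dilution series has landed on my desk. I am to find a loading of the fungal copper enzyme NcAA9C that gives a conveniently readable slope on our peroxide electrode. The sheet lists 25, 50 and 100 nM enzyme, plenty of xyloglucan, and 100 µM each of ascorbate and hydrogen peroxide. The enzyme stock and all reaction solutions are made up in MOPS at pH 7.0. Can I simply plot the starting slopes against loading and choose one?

These slopes come from reduced enzyme making several peroxide-driven cleavages for each reduction, so they reveal little about reduction itself or about lifetime. That matters when NcAA9C is in phosphate at pH 7.0, where reduction is about tenfold slower and inactivation on xyloglucan comes sooner behind a normal initial rate. My stock and reactions are all in MOPS, so there is no phosphate to cause either effect, and I am already using the default buffer. I will run the three loadings as listed and choose a readable slope in the linear range.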